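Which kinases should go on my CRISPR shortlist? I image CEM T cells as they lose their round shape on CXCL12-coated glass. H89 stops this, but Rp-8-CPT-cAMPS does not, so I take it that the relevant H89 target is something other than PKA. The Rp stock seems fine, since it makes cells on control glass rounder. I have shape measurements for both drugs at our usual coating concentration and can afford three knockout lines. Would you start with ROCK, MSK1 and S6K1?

Rp-8-CPT-cAMPS competes with cAMP, so its potency drops whenever cAMP climbs. H89 competes with ATP and escapes that problem. Although CXCL12 signals through Gi, it quickly raises cAMP in CEM cells, at least partly through calcium. Your shortlist may therefore omit the right kinase.

Before ordering guides, keep the Rp concentration fixed and dilute the coating, including a three- to fourfold dilution. Use a dose at which vehicle cells still clearly deform. At five minutes, compare each treatment with its own cells on control glass, and ask whether Rp now shrinks the change.

If it does, check that a PKA biosensor responds before the cells deform, and try cell-permeant Ht31 (20 µM, one hour) against its inactive control. Ht31 disrupts PKA anchoring without competing with cAMP. Agreement among all three puts PKA first on your list.

The competition explanation is inferred mainly from drug effects in one line, so use the biosensor at full CXCL12 too. Your other candidates deserve the money if cells deform while PKA is demonstrably suppressed.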